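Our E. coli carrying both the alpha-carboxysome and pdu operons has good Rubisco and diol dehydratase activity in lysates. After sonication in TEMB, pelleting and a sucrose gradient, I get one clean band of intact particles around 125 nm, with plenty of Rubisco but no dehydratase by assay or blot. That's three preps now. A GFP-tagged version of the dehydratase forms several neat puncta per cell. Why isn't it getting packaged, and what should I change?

It probably is being packaged, and your prep is selecting against the Pdu compartments. When both are expressed, a carboxysome purification like yours can recover Rubisco without any dehydratase, and the Pdu method the reverse, despite their similar sizes. Why is unclear. The puncta suggest that Pdu particles assemble in the cell, although aggregates can look similar.

To check this in your strain, split your next harvest before lysis and process half as usual. Lyse the rest by rocking for 50 minutes at room temperature in 50 mM Tris pH 8, 500 mM KCl, 12.5 mM MgCl2 and 1.5% 1,2-propanediol, mixed 2:3 with B-PER II, plus lysozyme, DNase, 5 mM mercaptoethanol and protease inhibitors. Clear at 12,000 g for 10 minutes, then pellet at 20,000 g for 20 minutes. Wash, then resuspend gently in Tris with 50 mM KCl, 5 mM MgCl2 and 1% propanediol. Assay both enzymes in both preparations, since the compartments can share shell proteins.

Blot equal proportions of every fraction for dehydratase and, if possible, a Pdu shell protein:

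- If the enzyme appears in the particle pellet with the Pdu method, the purification was the cause. Keep running both, as a blended protocol may not recover both types.
- If it's in the clearing pellet or at the bottom of the gradient, you're losing clumped particles or making aggregates. Clear at 4,000 g instead, and if that fails, reduce induction and grow at 20 to 25°C.
- If enzyme and shell protein both stay soluble either way, the shells are unstable or poorly assembled. Try lysozyme without detergent, and compare a Pdu-only strain to see whether the carboxysome proteins interfere.
- If the Pdu method gives shells without the enzyme, suspect targeting. Check that the PduD N-terminus is intact and untagged, since it directs packaging.

Should the results be ambiguous, thin-section EM of the Pdu-only strain will distinguish compartments from inclusion bodies. If you saved the supernatants and debris from those three preps, blot them first to locate your missing enzyme.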